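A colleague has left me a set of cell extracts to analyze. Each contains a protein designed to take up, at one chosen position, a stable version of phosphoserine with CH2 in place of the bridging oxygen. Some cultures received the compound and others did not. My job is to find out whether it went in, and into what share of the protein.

I will use a short Phos-tag run. Despite what its pKa suggests, the analog can migrate much more slowly than phosphoserine, and running until phosphoserine separates from serine can smear it and hide incorporation. I will let those two overlap and stop once the analog band is sharp and clear of them. Since evidence across proteins is thin, standards of all three forms will set my timing. After blotting the whole resolving gel, I will identify the high, analog-dependent band and report upper / (upper + lower).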